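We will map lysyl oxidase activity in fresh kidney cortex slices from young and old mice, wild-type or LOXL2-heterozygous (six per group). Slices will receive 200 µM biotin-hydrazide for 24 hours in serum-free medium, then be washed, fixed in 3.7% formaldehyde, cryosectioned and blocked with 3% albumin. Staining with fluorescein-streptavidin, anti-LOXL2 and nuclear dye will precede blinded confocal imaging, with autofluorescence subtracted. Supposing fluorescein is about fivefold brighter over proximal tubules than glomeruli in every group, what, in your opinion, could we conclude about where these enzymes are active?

Proximal tubules are packed with mitochondrial carboxylases carrying covalently bound biotin, and sectioning exposes these to streptavidin. Glomeruli contain far less, so this alone could produce a fivefold contrast in every group. Albumin does not block biotin, and autofluorescence subtraction cannot remove bound fluorescein. A pattern unchanged by age or LOXL2 dosage fits this explanation.

We therefore could not yet conclude where lysyl oxidases are active. Run slices without biotin-hydrazide, and others with probe plus β-aminopropionitrile, counting only signal that is both probe-dependent and inhibitor-sensitive. Avidin blocking of the sections would also mask the probe, so a directly fluorescent hydrazide is the better remedy if tubular background dominates.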